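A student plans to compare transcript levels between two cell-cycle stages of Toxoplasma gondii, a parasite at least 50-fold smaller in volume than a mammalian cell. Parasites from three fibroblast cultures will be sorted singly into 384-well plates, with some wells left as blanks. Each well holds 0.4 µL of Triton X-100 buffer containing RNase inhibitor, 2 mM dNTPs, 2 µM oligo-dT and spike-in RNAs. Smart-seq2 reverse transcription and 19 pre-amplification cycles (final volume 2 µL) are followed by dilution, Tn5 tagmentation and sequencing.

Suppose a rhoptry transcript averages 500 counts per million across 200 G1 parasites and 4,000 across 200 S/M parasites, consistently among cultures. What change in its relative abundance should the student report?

The ratio of the two means is 4,000 divided by 500, or eight, so the question is whether the assay could have appreciably distorted it.

With such small reactions, you might worry that reagents run out and compress the difference. However, 0.4 µL of 2 µM oligo-dT contains about 5 × 10¹¹ primers, against a rough estimate of tens of thousands of mRNAs per parasite. The 0.8 nmol of dNTPs could support hundreds of nanograms of DNA, whereas roughly 0.01 to 0.05 pg of mRNA would yield at most a few tens of nanograms after 19 perfect doublings, and less in practice. Even a late PCR plateau would tend to slow all templates together. It would have to selectively hold back a transcript making up just 0.4% of the library, which is unlikely, and the spike-ins let you check linearity.

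The tiny input does mean that some cells will miss the transcript by chance. Averaging 200 parasites per stage, with zeros retained, smooths that sampling noise, and agreement among cultures supports the estimate.

Your student should report an approximately eightfold higher relative abundance in S/M than in G1, a log2 fold change of 3, rising from 0.05% to 0.4% of counts. This describes the transcript's share of the mRNA pool. The change in molecules per parasite could differ if total mRNA content changes between stages.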